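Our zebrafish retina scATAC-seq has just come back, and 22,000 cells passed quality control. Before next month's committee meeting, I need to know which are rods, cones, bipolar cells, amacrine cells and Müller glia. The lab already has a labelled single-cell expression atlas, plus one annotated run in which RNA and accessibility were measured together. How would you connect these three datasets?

The usual route links the datasets through peaks, but their counts are mostly zeros, which probably costs more accuracy than distal enhancers add. Start with gene activity instead.

For both ATAC datasets, sum fragments within each gene and its upstream 2 kb, then normalize alike. Run Seurat bridge integration with the joint run still as the bridge, building its ATAC reduction on those sums and projecting the new cells onto it.

The gain is not established for retina. Hold out some joint cells and compare both inputs by error averaged across types, remembering that this misses batch effects.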